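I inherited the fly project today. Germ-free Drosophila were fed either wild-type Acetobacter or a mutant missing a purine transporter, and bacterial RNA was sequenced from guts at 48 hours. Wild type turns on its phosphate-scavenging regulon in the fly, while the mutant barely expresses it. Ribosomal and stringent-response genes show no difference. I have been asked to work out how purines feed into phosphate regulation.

First I need to know whether this mutant can induce anything by then. Those unchanged transcripts are relative abundances, so quiescence remains possible, though untested in our flies.

I'll give both strains an unrelated inducible reporter and pulse inside flies just after colonization and, separately, at 48 hours. I'll compare the strains' fractions of cells above vehicle background, with viable counts alongside. If living mutants respond early but fail late while wild type still responds, that indicates quiescence. A preserved late response would justify pursuing the phosphate regulator.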